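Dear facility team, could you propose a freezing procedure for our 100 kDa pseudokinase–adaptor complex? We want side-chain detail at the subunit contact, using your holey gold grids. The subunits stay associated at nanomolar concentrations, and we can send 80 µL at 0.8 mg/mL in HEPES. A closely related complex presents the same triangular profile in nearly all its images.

Dissociation on dilution is unlikely, as we will be working at micromolar concentrations.

The recurring triangle matters more, since we need to see an object from many sides to reconstruct it. A thin water film can impose a single resting position, probably because one patch of protein favours the boundary with air. If yours does this, the subunit contact will blur along the viewing axis, and you could assign the wrong interacting residues.

Small CDK–cyclin complexes can show an extreme form of this bias, which a short, lysine-rich peptide can relieve without concentrated protein. Support is limited, and extending it to your complex is an experiment. We propose freezing at 0.4 mg/mL with 200 µM of the established 21-residue additive, alongside grids without it. We will refine at least 500 movies in 3D and compare angular coverage and directional resolution. We will schedule the full collection only for broadly sampled, unstreaked density, and check any unexplained feature for bound peptide.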